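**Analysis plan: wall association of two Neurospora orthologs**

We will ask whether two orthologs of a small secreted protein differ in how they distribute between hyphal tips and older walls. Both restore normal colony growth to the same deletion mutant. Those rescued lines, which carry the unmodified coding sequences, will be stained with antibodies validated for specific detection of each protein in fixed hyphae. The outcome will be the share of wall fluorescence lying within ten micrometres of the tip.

The staining will be read directly as the distribution of each protein. Comparisons of this kind can mislead when they rely on fusions, because the same tag can spare one small secreted fungal ortholog and inactivate another without changing its compartment. Here the antibodies detect unmodified proteins in the rescued lines themselves, so there is no tag to disturb activity or be shed.

We will subtract background, divide tip fluorescence by total wall fluorescence over a fixed hyphal length, and average within each culture. We will report the difference between orthologs with a 95% confidence interval, using cultures as replicates.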